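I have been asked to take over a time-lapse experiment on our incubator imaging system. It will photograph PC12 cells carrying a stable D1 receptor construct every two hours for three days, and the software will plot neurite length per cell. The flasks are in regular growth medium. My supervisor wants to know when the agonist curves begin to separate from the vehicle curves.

My vehicle curves will probably climb too, since these cells release dopamine that apparently activates their D1 even after selection. Subtracting the first frame cannot remove that continuing growth. I will expand and seed the cells in 10 µM haloperidol, wash it away thoroughly next day, and record with 10 µM reserpine in both groups to keep dopamine depleted. At each time point, I will subtract vehicle from agonist. Those doses have support from just one line, so first I need to see a low baseline that agonist can lift.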